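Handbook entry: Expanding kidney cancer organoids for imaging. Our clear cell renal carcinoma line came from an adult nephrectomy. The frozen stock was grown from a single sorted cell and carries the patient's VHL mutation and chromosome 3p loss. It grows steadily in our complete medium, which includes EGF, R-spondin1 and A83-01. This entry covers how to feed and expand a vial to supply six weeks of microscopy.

1. Check the vial's origin. Cultures made directly from kidney tumour tissue can contain normal epithelium, which benefits from R-spondin1 and A83-01 and may overgrow the cancer. Those cultures are better started with EGF but without these two factors. This stock descends from one verified tumour cell, so it has no normal population to suppress.
2. Thaw into the usual complete medium. The line already grows well in it, and keeping the recipe makes new images comparable with earlier ones.
3. Include 10 µM Y-27632 for the first week, because it helps dissociated cells survive.
4. Seed about 20,000 cells per 40 µL dome, keeping Matrigel above 75% so that the dome sets firmly.
5. Feed every two to three days to replenish nutrients and growth factors. Split 1:2 to 1:3 when the domes become crowded, usually after two to three weeks.
6. Run the routine identity and mycoplasma checks, since any stock can be mislabelled or infected, and then begin imaging.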